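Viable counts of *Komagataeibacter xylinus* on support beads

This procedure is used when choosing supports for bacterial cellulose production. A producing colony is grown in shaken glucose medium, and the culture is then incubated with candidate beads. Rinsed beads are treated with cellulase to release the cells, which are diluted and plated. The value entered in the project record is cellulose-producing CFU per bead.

1. Establish at least three starters from individual producer colonies, and minimize transfers. Shaking favors cellulose-negative variants, so even a recently purified culture can be mixed.
2. Disperse and plate a representative sample of every starter, including its cellulose clumps. Broth alone overrepresents nonproducers.
3. Score producer and nonproducer colonies on both starter and bead plates. This is the essential step, because cellulose can trap nonproducers and an undivided count credits them as producers. Compare with known colonies of equal age, using Calcofluor agar if shape is ambiguous.
4. Confirm dispersal microscopically, since a cluster of producers registers as one CFU.
5. Convert each class to CFU per bead by multiplying colonies by the dilution factor and by recovery volume / plated volume for a single bead.
6. Record total CFU, producer CFU, and nonproducers / total at both stages, which shows when nonproducers accumulated. No dependable correction factor exists for these conditions, so measure every run.
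7. Restreak apparent nonproducers to verify that the loss is inherited. Their presence alone does not establish contamination.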